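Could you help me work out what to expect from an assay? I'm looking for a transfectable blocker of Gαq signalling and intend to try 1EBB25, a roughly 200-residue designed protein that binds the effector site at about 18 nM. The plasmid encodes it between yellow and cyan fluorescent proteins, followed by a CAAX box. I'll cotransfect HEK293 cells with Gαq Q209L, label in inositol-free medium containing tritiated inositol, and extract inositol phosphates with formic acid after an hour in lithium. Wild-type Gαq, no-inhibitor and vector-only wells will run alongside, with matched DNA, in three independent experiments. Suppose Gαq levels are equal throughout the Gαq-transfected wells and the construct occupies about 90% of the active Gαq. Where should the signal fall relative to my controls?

The obvious expectation is a large fall in signal. Q209L is constitutively active, so without inhibitor it drives phospholipase Cβ continuously, and lithium lets the labelled inositol phosphates accumulate. Those wells will be your highest. Vector-only wells define the baseline, and unstimulated wild-type Gαq should sit at or modestly above it. Because 1EBB25 binds the site that phospholipase Cβ needs, 90% occupancy leaves about a tenth of the active Gαq free to signal.

You might wonder about the two fluorescent proteins, each about 27 kDa and larger than the binder itself. They could obstruct Gαq's partners or stabilise the construct. To change your prediction, however, they would have to prevent binding or somehow let bound Gαq keep signalling. Your 90% occupancy already describes the complete fusion, so any effect on its stability or binding is included in that number. Extra bulk on a Gαq molecule whose effector site is already covered has little left to block, and any additional obstruction would push the signal in the same downward direction. The tags could matter for how well a bare binder would work, but you are asking about this transfectable construct. With Gαq levels equal and DNA matched, the comparison is a fair one.

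The straightforward expectation therefore holds. After subtracting vector-only counts, expect roughly a tenth of the uninhibited Q209L signal, or somewhat more if the uninhibited response is near saturation. For illustration, if Q209L alone gives 20 times the vector counts, a proportional response would put the inhibitor wells at about three times. They should fall far below the no-inhibitor wells, close to wild-type Gαq and a little above vector alone.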